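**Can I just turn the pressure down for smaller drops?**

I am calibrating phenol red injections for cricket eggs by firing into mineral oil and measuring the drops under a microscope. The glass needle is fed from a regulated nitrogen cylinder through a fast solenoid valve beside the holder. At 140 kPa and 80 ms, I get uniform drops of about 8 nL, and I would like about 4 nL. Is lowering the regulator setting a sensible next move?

**Best answer**

Yes. Lowering pressure can backfire when each pulse starts a diaphragm pump from rest, because a weak drive is slow to overcome surface tension at the tip and needs long pulses to fire reliably. Your gas is already pressurized behind a fast valve, so there is no motor to wait for.

Keep 80 ms, try a little over 70 kPa, and measure several drops using V = πd³/6, where d is the diameter. Adjust the regulator until they average 4 nL, checking that every shot fires.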